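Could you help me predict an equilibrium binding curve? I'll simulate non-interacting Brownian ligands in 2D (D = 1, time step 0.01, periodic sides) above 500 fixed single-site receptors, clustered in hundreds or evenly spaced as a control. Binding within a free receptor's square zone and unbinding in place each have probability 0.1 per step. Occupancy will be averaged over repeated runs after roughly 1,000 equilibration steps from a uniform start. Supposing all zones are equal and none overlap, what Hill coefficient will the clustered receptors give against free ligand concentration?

You should get a Hill coefficient of 1, the same as for the evenly spaced control, with the same half-saturating concentration.

Each receptor has one site, the ligands don't interact, and a ligand is released exactly where it bound. Binding and unbinding are therefore the reverse of each other, and at equilibrium the free ligand is uniform, inside clusters as well as outside. With equal, non-overlapping zones, every receptor sees the same concentration whatever its neighbours are doing. Occupancy follows c/(Kd + c), where c is the free concentration. Because your two probabilities are equal, Kd is roughly one ligand per zone area, with a small correction depending on how you order the updates within a step.

Clustering does make a released ligand more likely to be caught by a neighbour, but it also makes receptors compete for incoming ligands. These effects slow the filling and emptying of a cluster without changing its equilibrium occupancy.

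That slowing determines how long you need to run. Your 1,000 steps are 10 time units, in which a free ligand travels roughly 6 length units. Whether that is enough depends on your box size and how far a cluster must draw ligand from, so begin averaging once occupancy has levelled off. A plot of log[θ/(1 − θ)] against log free concentration, with θ the fractional occupancy, will then give the same line of slope 1 for both layouts.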